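A cancer cell line that is still growing after six days in an inhibitor of the enzyme MTAP is easily labelled resistant, especially if a sensitive line has already responded. Yet, supplied with the enzyme's substrate, it may prove highly sensitive by day twelve. Possibly it holds out at first by making extra enzyme.

Frog oocytes invite a similar misjudgement. Injected with mRNA for an ion channel, they are customarily tested for current within a few days. Polycystin-2 gives none by then, but does after about a week, perhaps because it collects slowly at the surface. In both cases, a waiting period suited to quick responders turns lateness into apparent inability.

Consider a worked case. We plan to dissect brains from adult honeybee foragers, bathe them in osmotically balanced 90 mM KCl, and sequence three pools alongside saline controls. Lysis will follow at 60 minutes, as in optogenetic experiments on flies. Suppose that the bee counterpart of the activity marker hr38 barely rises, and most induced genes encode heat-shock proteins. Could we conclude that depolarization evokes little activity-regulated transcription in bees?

The hour comes from another stimulus in another animal, and a single early sample cannot separate a small response from an unfinished one. The optogenetic fly corresponds to the quickly inhibited cell line or the ordinary channel, while the potassium-treated bee brain may be the latecomer. If so, we would understate its response and wrongly credit a species difference.

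There are specific grounds for suspicion. In dissected Drosophila brains, KCl induces activity genes more slowly than optogenetic or thermogenetic firing, for unknown reasons. At 60 minutes, hr38 is up only about 2.5-fold and stress genes dominate, so those brains should be harvested at about 90 minutes.

Bees may keep different time. Withhold the conclusion and compare 60, 90 and 120 minutes of continuous KCl, with saline controls at each time and freshly dissected brains. Sequence at the earliest point where activity markers clearly exceed controls and stress genes no longer predominate.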